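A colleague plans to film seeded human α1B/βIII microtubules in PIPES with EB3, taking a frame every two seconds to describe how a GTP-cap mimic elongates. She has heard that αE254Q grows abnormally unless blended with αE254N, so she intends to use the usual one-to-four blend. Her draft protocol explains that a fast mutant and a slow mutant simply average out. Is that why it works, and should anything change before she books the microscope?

Her recipe is right, but her explanation is firmer than the evidence allows. On its own, Q adds subunits at about one and a half times the wild-type rate, nucleates at close to triple the rate, and curves more when EB3 is present. N on its own is slow and binds EB3 in segments. At 20% Q, growth, nucleation and straightness are essentially normal, and most microtubules have 13 protofilaments.

Opposing rates may indeed offset each other. It is also possible that a slight perturbation, repeated in every Q subunit, is amplified by the lattice, and that interspersing N breaks the repetition. Which account is correct remains unsettled, and normal growth in her movies would fit either.

The ratio does not depend on settling it. As little as 5–10% Q abolishes the segments, while going beyond 30% brings back curved, discontinuous growth. She should reword the protocol to offer averaging as one possible reason, then go ahead with 2 µM αE254Q, 8 µM αE254N and 1 mM GTP.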